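Anyone screening antibody fragments would assume that those selected against an empty receptor will recognise it on cells. Yet some bind there only when a particular drug is added. They can touch drug and receptor together, and may hold too weakly to the receptor alone.

Yeast two-hybrid tests report protein binding in the nucleus, so membrane anchors seem expendable. Deleting one can nevertheless erase a real interaction, possibly because it aligns the partners. In each case, an apparent accessory supports the binding.

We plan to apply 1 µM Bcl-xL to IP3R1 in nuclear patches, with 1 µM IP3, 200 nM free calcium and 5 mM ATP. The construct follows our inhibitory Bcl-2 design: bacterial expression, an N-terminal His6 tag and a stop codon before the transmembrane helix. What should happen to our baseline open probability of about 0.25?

This design also discards an apparent accessory, and with it any contact or positioning that it provides. The helix corresponds to the drug or the deleted anchor, so a real effect may vanish. Limited evidence indeed points to opening staying near 0.25, a false negative. For reasons still unproven, purified Bcl-xL requires its anchor here while Bcl-2 does not. Unlike a drug, the missing part must be built in.

1. Express full-length Bcl-xL, residues 1–233.
2. Exclude tail clipping by intact mass.
3. However well it folds, verify that about 20 nM halves liposome dye release by 100 nM Bax with 20 nM cBid.
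4. Record at 0.1, 0.3 and 1 µM against vehicle.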